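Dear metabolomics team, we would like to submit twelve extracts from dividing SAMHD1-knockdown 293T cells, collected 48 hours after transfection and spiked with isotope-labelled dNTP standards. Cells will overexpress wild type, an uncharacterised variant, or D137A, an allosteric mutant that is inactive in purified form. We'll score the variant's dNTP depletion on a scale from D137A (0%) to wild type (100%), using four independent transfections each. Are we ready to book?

Ion suppression is what we are most often asked about, and your labelled standards will correct for it. Our question concerns the bottom of your scale, which is set by something presumed to have stopped. An intervention can curb a process without ending it, and the remainder then shifts every value referred to it. Trypanosome labelling shows the same pattern: diluting radioactive amino acids should halt their incorporation, but in some lines it continues, possibly from an internal pool, and protein transport appears too slow.

Your presumed stop is a defect in activation, in an enzyme that will be very plentiful. If D137A still consumes dNTPs, a partly active variant will score too low, and could be reported as dead or even as raising the pools.

Despite its behaviour in the tube, D137A can give dNTP levels between empty vector and wild type in these cells. The cause hasn't been established and other groups' findings are mixed, so please measure it in your own.

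Add four empty-vector extracts and four from the catalytic mutant D207N, making twenty, and confirm comparable expression by blot. Score each dNTP as 100 × (vector − mutant)/(vector − wild type). Treat D137A as a test sample that may score well above zero, and use D207N as the null, checking that it scores close to 0%.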